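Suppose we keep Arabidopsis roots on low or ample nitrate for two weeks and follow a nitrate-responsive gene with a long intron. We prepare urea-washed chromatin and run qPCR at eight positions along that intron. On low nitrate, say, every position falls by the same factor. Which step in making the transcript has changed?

You might answer initiation alone, but washed chromatin can lack the slope that faster splicing predicts, possibly through retention of slowly degraded lariats. That is reason to check these roots. Tile total RNA from the same harvest, and look first at the control, calibrated against genomic DNA. If it declines from 5' to 3', lariat degradation outruns elongation, so with both speeds unchanged, a treated/control total RNA ratio rising toward the 3' end means slower splicing. Then fit both fractions together with a lariat term, fixing its weight at one for total RNA and fitting it for chromatin.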